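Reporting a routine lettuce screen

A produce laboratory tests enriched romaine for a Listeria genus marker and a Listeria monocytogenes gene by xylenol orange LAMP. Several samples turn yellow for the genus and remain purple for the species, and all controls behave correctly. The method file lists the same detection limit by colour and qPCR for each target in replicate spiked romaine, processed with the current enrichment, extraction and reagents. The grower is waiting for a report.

These samples can be reported as Listeria detected and L. monocytogenes not detected in the portion tested.

The same pattern would call for further work if the species assay had been assessed only on purified DNA, or had performed worse by colour in food. A pH indicator changes only after enough acid accumulates, so an individual primer set can amplify in sample extract while its tube stays purple. A positive genus reaction gives no protection against that, and such negatives would need qPCR or buffered LAMP.

Here, however, each target has already matched qPCR in spiked romaine under the procedure in use. That is the check which would have exposed a weak colour response. The pattern also has an ordinary explanation, since other Listeria species occur on produce.

The analyst therefore records the controls, reads the tubes at the specified time, and issues the report with the validated detection limit. The purple tubes need no additional confirmation. The question would reopen with a different food, extraction procedure or reaction mix.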